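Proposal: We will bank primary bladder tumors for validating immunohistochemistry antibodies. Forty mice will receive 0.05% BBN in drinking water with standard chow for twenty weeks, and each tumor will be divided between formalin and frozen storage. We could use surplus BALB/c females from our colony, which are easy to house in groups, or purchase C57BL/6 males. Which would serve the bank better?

Review: The choice is framed as though either animal would supply the same material. Yet a tumor model consists of the host together with the chemical. Swapping strain and sex can alter the organ affected as well as the speed, and if the organ changes, patience will not restore the yield.

One might expect the females simply to take longer, as C57BL/6 females do. BALB/c females behave differently, for reasons that remain unexplained. Fewer than a fifth have bladder cancer at weeks 17–20, so forty would supply only a handful of specimens, while most of their tumors would be discarded with the carcasses.

Buy the C57BL/6 males. In BALB/c females on chow, this dose produces carcinoma of the renal pelvis or ureter in roughly 85–90% of evaluable animals. Weight loss and deaths before week 20 are common, and invasive tumors at those sites are the leading explanation, although bladder histology would never show it.

Use the females only if you also want an upper tract collection. In that case, run a pilot, as the figures have little independent confirmation, and fix and record the diet, which can change the tumor site. Monitor weight and hematuria from the first month and harvest near week 17. Take both kidneys, both ureters in full and the bladder from each mouse, and label every block by site.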